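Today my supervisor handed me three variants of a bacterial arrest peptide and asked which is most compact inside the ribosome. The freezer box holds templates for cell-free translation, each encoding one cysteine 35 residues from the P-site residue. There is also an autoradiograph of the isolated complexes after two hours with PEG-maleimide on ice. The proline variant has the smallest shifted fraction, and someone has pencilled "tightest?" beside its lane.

Cysteines outside the ribosome label only up to a construct-specific plateau, and an extended chain's plateau can be roughly half a compact chain's. Position 35 may be exposed in all three variants, so the pencilled guess could be backwards.

I need single cysteines from 45 inward to 20, spaced five residues apart, with more if either end fails to flatten. I will divide each shifted fraction by that variant's own plateau and mark the interval where it drops through one half. Whichever variant keeps the most residues protected is the most compact.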